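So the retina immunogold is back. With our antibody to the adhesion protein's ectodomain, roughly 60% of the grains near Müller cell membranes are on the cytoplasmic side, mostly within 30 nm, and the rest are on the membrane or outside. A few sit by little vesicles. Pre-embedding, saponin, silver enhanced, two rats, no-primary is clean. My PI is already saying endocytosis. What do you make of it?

I'd read this as plasma membrane labeling, with no evidence yet for endocytosis. A primary plus secondary can put the gold 15 to 25 nm from its epitope, and silver growth and oblique sectioning add more uncertainty. Within 30 nm, you can't reliably assign the epitope to either side.

The inward bias isn't surprising either. The clefts around Müller processes are only about 20 nm wide, so reagents and growing silver may find more room in the permeabilized cytoplasm. A few grains will lie near vesicles by chance, and an internalized ectodomain should face the vesicle lumen, as would newly made protein on its way out. Your clean control clears the detection system, but doesn't establish the primary's specificity.

I'd take it in this order:

- Measure signed distances from grain centers to crisply cut membranes in your existing images, aiming for a few hundred grains per rat. One peak near the membrane fits surface protein, while a separate population beyond about 50 to 60 nm suggests an intracellular pool.
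- Compare the vesicle association with random points at the same depth from the membrane. Check adjacent sections if you have them, since apparent vesicles can be surface folds or tiny processes.
- Repeat with and without saponin, using a Fab' nanogold secondary and shorter enhancement, and add at least a third rat. Sample near the tissue surface, where antibody can penetrate without detergent. Include knockout tissue or an independent antibody if available.
- If a deeper pool emerges, test uptake directly. Bind antibody, ideally Fab to avoid crosslinking, to live explants or Müller cultures at 4 °C, wash, and warm to 37 °C for 10 to 30 minutes. Label surface and internalized antibody in different colors, before and after permeabilization, and compare with a sample kept cold. Uptake on warming that overlaps with EEA1 would support your PI.

For now, I'd tell your PI that the protein is associated with Müller cell membranes and bring the distance histogram to that conversation.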